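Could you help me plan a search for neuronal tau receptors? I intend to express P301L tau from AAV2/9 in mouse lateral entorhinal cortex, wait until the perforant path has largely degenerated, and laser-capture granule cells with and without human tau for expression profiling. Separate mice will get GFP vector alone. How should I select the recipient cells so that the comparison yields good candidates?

Your pathway will be dying, while your GFP controls will keep their axons. When tau destroys this projection, even a harmless co-injected reporter appears in granule cells. Escaped vector is the suspected source, though leaked protein could be responsible, so your "recipients" may be making their own tau. Clean GFP-only mice cannot exclude that at any dose.

Before profiling, inject a group with both vectors together and examine the dentate at your harvest time. If GFP appears there, do not treat tau-positive cells as products of specific transfer, and put the receptor search on hold.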